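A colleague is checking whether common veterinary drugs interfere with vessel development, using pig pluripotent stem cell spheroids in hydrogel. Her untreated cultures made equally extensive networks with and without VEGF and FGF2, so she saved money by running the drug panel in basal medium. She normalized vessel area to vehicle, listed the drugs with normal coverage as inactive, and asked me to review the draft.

Most people would also drop an expensive supplement that the controls did not need. However, those controls show only that both media support a similar amount of network. In mixed spheroid cultures, VEGF and FGF2 can change how it arises, promoting outward sprouts where vessels would otherwise start inside the spheroid. Drug sensitivity can change too. Notch inhibition, for example, can leave only rounded endothelial cells with supplements, yet allow thinner, shorter vessels of normal total area without them.

Her inactive list therefore applies only to coverage in basal medium. Switching entirely to supplemented medium could understate other effects, and an intermediate dose is not guaranteed to reveal both kinds.

I recommend repeating the panel with basal and supplemented wells side by side, starting with 50 ng/mL VEGF and 20 ng/mL FGF2. She should compare each drug with vehicle in its own medium, score shape alongside area, and retain hits from either. Since this behavior is not established for pig cells, she should check early sprouting and test the drug-by-medium interaction across fresh differentiations.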